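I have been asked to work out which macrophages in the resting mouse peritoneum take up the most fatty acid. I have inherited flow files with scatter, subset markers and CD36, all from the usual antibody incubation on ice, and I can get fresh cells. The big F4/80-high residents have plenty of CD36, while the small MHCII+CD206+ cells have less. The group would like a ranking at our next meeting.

I need to measure uptake itself, giving fresh cells 5 µM BODIPY C16 for 20 minutes at 37 °C and comparing subsets within each animal. I expect the small cells to win, although size and CD36 brightness suggest otherwise. Twenty warm minutes are enough for MHCII-high cells to display more CD36, so my files may understate what they can use. An internal reserve is only a hypothesis, but I can check the rise by staining warmed and chilled aliquots. For supporting evidence, I will trust intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts over the inherited stain.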